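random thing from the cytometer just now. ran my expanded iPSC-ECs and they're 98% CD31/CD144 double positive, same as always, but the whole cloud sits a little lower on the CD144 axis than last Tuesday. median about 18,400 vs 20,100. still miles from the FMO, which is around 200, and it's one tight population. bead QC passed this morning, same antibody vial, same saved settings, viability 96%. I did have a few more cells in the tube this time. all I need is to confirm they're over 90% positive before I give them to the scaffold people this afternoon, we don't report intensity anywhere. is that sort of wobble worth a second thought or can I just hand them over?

Hand them over. They're 98% double positive and 96% viable, so they comfortably meet your 90% cutoff.

An 8% shift in median is ordinary variation between staining days, and the signal is still about 90 times your FMO. The extra cells may have contributed by leaving slightly less antibody per cell, but there's no reason to restain or rerun. Just save the plot with the batch record and give the scaffold people the purity and viability.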